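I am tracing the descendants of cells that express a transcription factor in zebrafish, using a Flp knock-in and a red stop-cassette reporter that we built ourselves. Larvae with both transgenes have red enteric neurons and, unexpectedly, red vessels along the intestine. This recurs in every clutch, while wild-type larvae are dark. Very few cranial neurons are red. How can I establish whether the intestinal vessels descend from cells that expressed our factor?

Your dark larvae lack the reporter as well as the driver, so they cannot show that the red signal requires Flp. A stop-cassette reporter has its own promoter, and its background can be both repeatable and cell-specific. In mice, Ai65F can make tdTomato in gut, bladder and tracheal vessels with no Flp present, so such labeling is treated as probable background until checked. The evidence for that is narrow, and it does not predict how your construct behaves.

Genotype siblings that carry only the reporter. Image their intestines, and every other organ you intend to describe, at the same age, copy number and microscope settings. Then compare each cell type. If the vessels are red in these fish, remove them from the lineage map, even if the neurons prove to need Flp. If they are dark, investigate ancestry with in situ hybridization at earlier stages.

Check the cranial neurons for transcript too, including unlabeled ones. Efficient marking in the intestine is compatible with missing most expressing cells in the head.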